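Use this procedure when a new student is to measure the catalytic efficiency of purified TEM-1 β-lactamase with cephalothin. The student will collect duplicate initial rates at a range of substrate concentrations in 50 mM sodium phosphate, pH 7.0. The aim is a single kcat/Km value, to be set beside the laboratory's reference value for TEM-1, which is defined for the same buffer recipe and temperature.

1. Confirm which enzyme is in the tube. Buffer choice is a serious matter for KPC-2, which phosphate competitively inhibits at pH 7, inflating its Km severalfold. This procedure uses TEM-1, whose cephalothin efficiency hardly changes between 10 and 50 mM phosphate.

2. Make the phosphate buffer exactly as specified. The reference value applies to that buffer, concentration and salt, so matching them gives a fair comparison. Moving to HEPES with salt would roughly double the Km of TEM-1 and spoil the match.

3. Record rates at substrate concentrations below and above Km, using only the early linear part of each trace. This keeps substrate depletion from biasing the estimates.

4. Fit v = kcat[E][S]/(Km + [S]) and calculate kcat/Km with its uncertainty, so that ordinary scatter is not mistaken for a real difference.

5. Write the buffer composition next to the result, since the constants are apparent values for those conditions. Accept the phosphate measurement and compare it directly with the reference.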